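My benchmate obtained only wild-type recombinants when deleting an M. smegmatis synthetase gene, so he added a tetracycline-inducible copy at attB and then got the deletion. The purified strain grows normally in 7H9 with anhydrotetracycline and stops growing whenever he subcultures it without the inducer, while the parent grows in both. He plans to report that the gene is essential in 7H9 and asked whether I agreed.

I agree. Needing a second copy to obtain a deletion can mislead when the only evidence is a failure to isolate the mutant, since recombination, competition or sucrose can exclude a viable null. Here, however, an established strain stops growing when its inducer is withdrawn, in ordinary medium with no crossover or counterselection involved. That observation concerns growth itself, so he has no need to swap in an empty vector first. He should report the gene as essential under those conditions and show the growth curves with his colony counts.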